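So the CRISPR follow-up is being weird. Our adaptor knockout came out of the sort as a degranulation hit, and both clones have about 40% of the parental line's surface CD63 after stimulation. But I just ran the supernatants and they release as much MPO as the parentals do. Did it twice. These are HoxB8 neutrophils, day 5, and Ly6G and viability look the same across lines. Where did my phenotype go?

Your knockout may affect CD63 itself, which is what the sort selected on, while leaving granule release intact. CD63 also travels on other vesicles, so it needn't track MPO. I'd check in this order:

1. Compare each line's stimulated surface CD63 with its own resting level. A lower baseline with a normal fold rise suggests altered expression or resting traffic.
2. Stain total CD63 in permeabilized resting cells. If it's also around 40%, the cells simply have less to display. Normal levels would suggest altered sorting or faster reinternalization, so image CD63 with MPO.
3. Measure both readouts at 2, 5, 15 and 30 minutes with a weaker stimulus, since an MPO plateau could hide slower release.
4. Dilute the supernatants to exclude assay saturation, and express release as a percentage of total MPO, subtracting resting release.

If release stays normal, confirm with elastase and pursue it as a CD63 phenotype, checking that re-expressing the adaptor rescues it.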